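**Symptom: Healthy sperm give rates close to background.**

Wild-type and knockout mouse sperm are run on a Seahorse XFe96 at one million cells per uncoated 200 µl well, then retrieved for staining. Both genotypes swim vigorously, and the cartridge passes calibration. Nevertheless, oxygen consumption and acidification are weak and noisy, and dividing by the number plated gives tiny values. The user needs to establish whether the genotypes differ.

**Likely cause:** Too few cells are under the sensor. It reads a temporary chamber of a few microliters, leaving roughly 99% of suspended sperm unmeasured. One million suits cells anchored to the bottom, but anchoring interferes with swimming and retrieval.

**Fix the load:** Keep the wells uncoated and try about 8 × 10⁶ sperm in 200 µl. Do not reject that density for fear of hypoxia. On the XFp, oxygen dips during measurement and recovers between readings, leaving basal rates steady for around 50 minutes. Start with a two-minute mix, a one-minute wait, and a three-minute reading, and average cycles three through six.

**Fix the denominator:** When the run ends, mix and count 10 µl from every well. Multiply sperm per µl by your model's chamber volume in µl, then divide the measured rate by that number.

**Confirm:** The suggested load comes from one strain on the XFp, so titrate it on your machine. If oxygen does not return to baseline, extend mixing or reduce the load. Check also for settled cells, which exaggerate per-sperm rates.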